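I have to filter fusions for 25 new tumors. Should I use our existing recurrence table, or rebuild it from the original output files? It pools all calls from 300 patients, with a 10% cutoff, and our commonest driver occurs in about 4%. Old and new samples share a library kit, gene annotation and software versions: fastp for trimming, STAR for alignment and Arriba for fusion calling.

The obvious fear is that the table is out of date, but the kit, annotation and software are unchanged.

The word "pools" makes me hesitate longer. If reports from unequal judges are added together, the most careless judge decides what looks commonplace. With several fusion callers, one can falsely report a real driver so often that the filter discards it, even in a tumor where the rest agree.

But that requires several callers, and of my three programs only Arriba calls fusions. The table is already that caller's own frequency, applied to its own output. It will contain errors, but no better caller's evidence is being drowned, and the original files hold no votes to recover. Rebuilding would give me the same numbers. I'll use the existing table at 10%.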